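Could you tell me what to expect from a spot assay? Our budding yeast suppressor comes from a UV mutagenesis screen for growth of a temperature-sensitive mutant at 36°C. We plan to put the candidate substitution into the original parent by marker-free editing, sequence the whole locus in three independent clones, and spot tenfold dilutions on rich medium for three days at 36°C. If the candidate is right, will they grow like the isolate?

Most people would worry about a faulty edit, but sequencing three independent clones covers that. I am more concerned that your pass mark was set by one strain and will be applied to another that may be weaker. Below an assay's threshold, a partial response looks the same as none. In counting tumour cells in blood, for example, a stain validated on cells rich in a marker protein misses most of those that carry only a little.

Your strong responder is the isolate, whose whole mutagenized genome was selected at 36°C. If other variants helped it, the edited clones could barely grow there, and you would discard a real suppressor. In worms, a recreated suppressor can look almost inactive at the screening temperature yet work half a degree lower, probably because such help is missing. For yeast this is only a suspicion, and the interval may differ.

So test slightly cooler plates too. Take the parent down from 36°C in 0.5°C steps until growth begins to appear. Then spot parent, isolate and edited clones together at every step. Also revert the candidate in the isolate. Rescue only on the cooler plates would indicate a partial suppressor. Drop the candidate only if reversion changes nothing and the edit fails even near the parent's limit.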